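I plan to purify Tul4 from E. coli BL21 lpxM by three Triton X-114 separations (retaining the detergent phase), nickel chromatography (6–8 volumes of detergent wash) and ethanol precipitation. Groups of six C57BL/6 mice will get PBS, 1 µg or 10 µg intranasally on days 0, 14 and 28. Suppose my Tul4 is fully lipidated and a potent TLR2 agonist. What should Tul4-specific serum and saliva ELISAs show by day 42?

Let's follow Tul4 from the bacterial membrane. Its lipid anchor carries it into the Triton phase, leaving soluble proteins and any unlipidated form behind. Endotoxin also enters that phase, so our three separations retain both. Nickel captures Tul4 and washes away much of the rest, but 6–8 volumes is short for stripping endotoxin. Ethanol then removes detergent without reliably removing endotoxin, and some Tul4 may remain aggregated, so we should measure the dose after redissolving it.

Could that endotoxin change our answer? The lpxM mutation weakens it, although mouse TLR4 still responds to this penta-acylated form, so some extra adjuvant activity is plausible. To reverse our prediction, however, Tul4 would have to be ineffective without it. We have a foreign protein covalently attached to a potent TLR2 agonist, given three times, so that is unlikely. Contamination is more likely to raise titres than to create the response.

In the nose, some dose is swallowed and some reaches local lymphoid tissue, where antigen and adjuvant enter the same cells. The resulting IgG circulates, while secreted IgA is diluted by variable salivary flow. Finally, coating plates with the same preparation could detect antibodies to E. coli contaminants, though these should be a minor component after good purification.

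By day 42, we should see clear Tul4-specific serum IgG and lower, more variable salivary IgA, strongest at 10 µg. The 1 µg group should respond less, with saliva possibly near background, and PBS mice should remain negative. Attributing the entire response to Tul4's own adjuvant activity would require excluding a TLR4 contribution, for example in TLR4-deficient mice.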